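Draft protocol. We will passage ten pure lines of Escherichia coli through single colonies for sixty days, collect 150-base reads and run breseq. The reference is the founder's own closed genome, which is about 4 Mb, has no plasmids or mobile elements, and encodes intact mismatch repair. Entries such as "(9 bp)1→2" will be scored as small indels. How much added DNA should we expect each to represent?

Comments. Inferring an event's size from short reads can mislead when a long addition matches sequence elsewhere, since its reads may be placed there. This is probably why, in genomes with active insertion sequences, breseq can report a kilobase element as only the short target it duplicated.

That requires an element available to move. This founder has none, and pure culture supplies no donor. Expect a nine-base duplication to add nine bases, and proceed as drafted:

1. Call mutations against the founder with the usual quality settings.
2. Score short duplications as small indels at their printed length.
3. Within genes, annotate multiples of three as in frame and the others as frameshifts.
4. Divide the indel count by the total generations across lines to obtain the rate.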